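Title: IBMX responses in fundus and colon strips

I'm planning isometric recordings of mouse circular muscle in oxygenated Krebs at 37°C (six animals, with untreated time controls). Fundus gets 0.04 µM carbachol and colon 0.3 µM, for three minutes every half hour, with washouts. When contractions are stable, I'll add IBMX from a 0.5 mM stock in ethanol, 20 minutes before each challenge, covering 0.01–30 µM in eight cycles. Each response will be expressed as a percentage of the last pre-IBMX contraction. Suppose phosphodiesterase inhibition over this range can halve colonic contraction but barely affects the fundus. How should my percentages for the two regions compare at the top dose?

The stock concentration determines how much solvent reaches the tissue. Getting 30 µM from 0.5 mM is only about a 17-fold dilution, so the bath will contain 6% ethanol, roughly 1 M. Even 10 µM brings 2%, and 3 µM brings 0.6%, about 100 mM, against a usual vehicle limit near 0.1%.

Ethanol alters smooth muscle excitability and calcium handling at tens to hundreds of millimolar, so the top dose is far into its active range. Twenty minutes is ample for penetration of a thin strip, while evaporation from the bubbled bath should remove only part of it. Carbachol responses will probably be strongly depressed in both regions. Ethanol may also shift resting tone, particularly in fundus, and injury may persist between washouts. Neither untreated time controls nor normalisation to the pre-IBMX response corrects for this.

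The expected result of about 50% in colon and nearly 100% in fundus is therefore unlikely. More probably, fundus will fall well below 100% and colon below 50%, possibly both towards zero, and any remaining difference could reflect ethanol sensitivity. A 30–100 mM IBMX stock in DMSO would keep solvent at 0.1% or less. With vehicle held constant across doses and matched vehicle strips run through all eight cycles, the supposed regional difference should then emerge.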